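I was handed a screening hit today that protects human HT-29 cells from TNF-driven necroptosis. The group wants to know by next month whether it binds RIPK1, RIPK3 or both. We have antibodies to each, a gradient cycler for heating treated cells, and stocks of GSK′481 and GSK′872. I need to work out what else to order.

GSK′481 covers cellular thermal shifts for RIPK1. However, I should expect GSK′872 to leave cellular RIPK3 melting just like vehicle, even though it binds. Without a responding control, I could mistake a dual inhibitor for a selective one.

So I'll order purified human RIPK3 kinase domain now. I'll run SYPRO Orange melts with 30 µM GSK′872 as the reference, then an ADP-detection assay with 1 µM defining full inhibition. I'll call our hit a probable RIPK3 nonbinder only if both controls respond and its own titrations show nothing.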